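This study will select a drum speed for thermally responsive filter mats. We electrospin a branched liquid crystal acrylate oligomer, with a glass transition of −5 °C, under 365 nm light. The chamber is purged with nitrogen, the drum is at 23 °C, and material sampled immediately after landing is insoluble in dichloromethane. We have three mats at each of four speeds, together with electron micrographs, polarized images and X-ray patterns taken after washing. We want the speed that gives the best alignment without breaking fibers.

We first considered whether slow curing could limit alignment. That concern arises when soft acrylate oligomers are photocured in air, where oxygen delays gelation and the deposited fibers have time to merge and relax. A collector near 50 °C can then help, apparently by speeding the cure. Our fibers cure under nitrogen and are already insoluble just after landing, so there is no such delay to remove. We will keep the drum at room temperature and analyze the speed series as usual.

For each washed mat, we will measure fiber diameter, directional spread and the frequency of breaks from the electron micrographs. We will assess mesogen alignment separately, using the polarized images and the Hermans orientation factor from X-ray scattering, because parallel fibers need not contain aligned mesogens.

The mat will be the unit of replication, with image fields averaged within it. We will plot each measure against surface speed, showing every mat, and choose the lowest speed at which orientation levels off while the fibers remain continuous.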